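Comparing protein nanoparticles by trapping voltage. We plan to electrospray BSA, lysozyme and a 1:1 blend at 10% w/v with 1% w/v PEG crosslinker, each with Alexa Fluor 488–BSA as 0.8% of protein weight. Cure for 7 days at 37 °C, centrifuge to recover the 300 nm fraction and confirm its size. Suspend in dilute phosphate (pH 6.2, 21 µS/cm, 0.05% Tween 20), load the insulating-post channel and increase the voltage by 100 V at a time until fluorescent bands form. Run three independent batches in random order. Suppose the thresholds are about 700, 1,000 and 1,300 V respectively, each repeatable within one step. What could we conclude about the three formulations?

Your threshold marks the point where field-dependent forces near the posts overcome the ordinary electrokinetic flow carrying particles through. It therefore reflects size, surface charge and polarization together, so I would ask whether anything besides formulation could produce gaps of 300 V.

The label is one candidate, since Alexa Fluor 488 is anionic and could alter charge or polarizability. But the labelled BSA is only 0.8% of the protein, and the dye itself is roughly a few hundredths of a percent by mass. Assuming about five dyes per labelled molecule, it adds roughly 0.1 charge per BSA-sized mass of protein, against native charges of order ten or more for the same mass of either protein. It would need strong, formulation-specific enrichment at the surface to explain shifts of 30% or more. With the same small amount in all three, that is unlikely.

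Size is another candidate, because trapping is sensitive to diameter and these particles can swell or aggregate. You are selecting and confirming the 300 nm fraction, though, so provided that measurement represents particles in the running buffer, a large hidden size difference is unlikely. Random ordering also makes channel drift a poor explanation for thresholds that repeat across batches.

You could conclude that the three formulations have distinct, reproducible trapping behaviour under these conditions, with BSA trapping most readily, then lysozyme, then the blend. The gaps are about three steps against repeatability of one, so the ranking is credible and gives a basis for trying voltage-based separation. The blend is not simply an average of its components, which is reasonable because mixing oppositely charged proteins can change surface charge and structure nonlinearly. The thresholds alone would not tell you whether charge or polarizability causes the differences; measuring electrophoretic mobility in the same buffer would help separate them.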